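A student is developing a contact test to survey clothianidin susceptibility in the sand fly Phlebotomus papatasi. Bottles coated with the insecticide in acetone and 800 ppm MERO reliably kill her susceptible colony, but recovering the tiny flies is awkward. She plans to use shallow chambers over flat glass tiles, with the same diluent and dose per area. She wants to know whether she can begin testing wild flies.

The recipe contains MERO, which warns that its potency may not survive the move out of bottles.

**1. Why is an equal dose per area insufficient?**

That conversion works approximately for insecticides in plain acetone. In mosquitoes, those requiring MERO can be around 10–200 times less potent on glazed tiles, and using glass tiles does not remove the gap. The cause is unknown. Susceptible wild flies could thus be classed as resistant.

**2. What should she settle first?**

She should fix the MERO concentration, because clothianidin is especially sensitive to it on tiles. A starting point is 2000 ppm, with adjuvant-only controls to establish whether sand flies tolerate it.

**3. How does she then find a dose?**

She exposes colony flies to successive fivefold dilutions between 500 and about 0.006 mg/m², holding volume and timings constant. After refining the curve and confirming near-total kill across independent coatings, she provisionally doubles the dose lethal to 99.9%. The mosquito evidence is sparse and may not carry over, so colony controls and bottles should accompany every survey.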